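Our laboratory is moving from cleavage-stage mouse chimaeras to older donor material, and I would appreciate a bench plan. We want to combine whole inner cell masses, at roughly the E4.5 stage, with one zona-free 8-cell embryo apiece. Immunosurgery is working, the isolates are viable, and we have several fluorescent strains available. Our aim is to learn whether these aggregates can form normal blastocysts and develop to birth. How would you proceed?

The outcome depends chiefly on which side of the inner cell mass (ICM) meets the host. By this stage it has an epiblast face and a primitive endoderm (PE) face. **Put the PE face against the blastomeres.**

Presenting the epiblast may seem better for mixing, but the exposed PE then stays outside, occupying space that needs host trophectoderm. A late ICM cannot make its own, and the resulting blastocysts can implant yet fail before term. Random pairing risks the same loss. The likely but unproven explanation is that early blastomeres can surround PE they touch, whereas polarised trophectoderm cannot spread over it later.

1. Choose donors with a live PE reporter, such as Pdgfra-H2B-GFP, and preferably hosts of another colour. A ubiquitous label cannot distinguish the faces.
2. Following immunosurgery, identify the PE under a fluorescence stereomicroscope. Orient every ICM in which it has formed a layer.
3. Place both partners, well separated, in M2 containing 300 µg/ml phytohaemagglutinin.
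4. Rotate the PE towards the host under fluorescence, then push them together until they stick.
5. Rinse in M2 and culture pairs individually in KSOM under oil, confirming that nothing has rolled in the well.
6. Transfer to oviducts of day-one pseudopregnant females at about 24 hours, or score lineages at 48 hours.

Judge success by enclosure, since cavitation and implantation occur either way. Surface PE signal indicates failure, and CDX2 staining of a pilot batch should show unbroken trophectoderm around every donor cell.

This approach is established for E3.5 blastocysts cultured for 24 hours. Freshly flushed E4.5 donors and orientation by shape alone are untested, so check either with that pilot. If you lack a suitable reporter, consider E3.5 ICMs, which need no orienting and can give live chimaeras.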